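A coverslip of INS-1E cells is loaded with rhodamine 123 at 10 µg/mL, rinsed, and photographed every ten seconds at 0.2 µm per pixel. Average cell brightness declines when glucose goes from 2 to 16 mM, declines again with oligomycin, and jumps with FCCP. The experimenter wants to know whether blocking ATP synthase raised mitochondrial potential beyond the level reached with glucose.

Write total light as F = M + C, mitochondrial plus cytosolic. Hyperpolarization lowers C, and ΔF = ΔC only if quenching fixes M. If M = 10C, then 0.05M = 0.5C, so 5% mitochondrial dimming imitates halving cytosolic dye. Oligomycin can cause such dimming on every repeat.

C therefore needs its own measurement, which nuclear dye provides. To exclude M, maximum-project the spatially high-pass-filtered series and select nuclear pixels never occupied by mitochondria. From unfiltered frames, calculate (nucleus − background)/(baseline nucleus − background). Follow M in the filtered frames. A falling ratio indicates hyperpolarization, whereas M falling alone does not.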